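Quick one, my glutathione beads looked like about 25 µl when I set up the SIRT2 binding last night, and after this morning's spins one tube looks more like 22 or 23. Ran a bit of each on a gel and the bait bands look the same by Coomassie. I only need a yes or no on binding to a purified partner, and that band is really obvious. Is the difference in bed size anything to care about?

No, that difference is nothing to worry about. Two or three microlitres is within the error of judging a bed that small by eye, and beads pack differently depending on the spin and how the tube sat in the rotor.

What matters is how much bait each tube contains, and your matching Coomassie bands already show that it's comparable. Even a real loss of 10% of the beads wouldn't change a yes or no result with such an obvious partner band.

Provided the partner is absent or much weaker with GST alone, call it binding. Image the gel with bait and partner in the same frame for your records and carry on.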